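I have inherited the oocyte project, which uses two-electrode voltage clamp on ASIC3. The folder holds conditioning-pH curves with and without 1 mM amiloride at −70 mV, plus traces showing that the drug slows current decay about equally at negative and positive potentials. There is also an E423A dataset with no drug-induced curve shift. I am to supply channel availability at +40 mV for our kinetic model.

Could I just copy the shift across? The decay traces invite that, but slowing persists at positive voltage while the steady-state shift nearly vanishes. Amiloride may prop the pore against desensitization until depolarization expels it. Copying could make my shift about five times too large.

So I need control and drug curves at both voltages, from one oocyte batch at constant calcium. I will start at pH 8, condition for 20 seconds with or without amiloride, and test at pH 6 without it. Exchange around oocytes is slow and the drug delays equilibration, so I must try longer conditioning too. Since only about 0.1 units may remain, I will space points 0.05 apart near the control midpoint and retain some acidic ones.

I will fit normalized peaks to 1/[1 + 10^(n(pH50 − pH))], with n free, and compare control-minus-drug midpoints. Block and decay get their own voltage terms.

E423A cannot excuse me from this, because it alters drug-free desensitization and may still bind amiloride. Intermediate voltages are poorly characterized, so I will measure any the model needs.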